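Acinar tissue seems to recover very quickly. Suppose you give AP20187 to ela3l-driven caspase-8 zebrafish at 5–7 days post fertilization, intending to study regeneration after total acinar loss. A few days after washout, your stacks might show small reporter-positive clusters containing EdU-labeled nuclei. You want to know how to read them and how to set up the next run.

**Explanation:** That schedule does not produce total loss. It leaves about a twentieth of the acinar tissue, and proliferating acinar cells return promptly, so the clusters cannot be taken as evidence of regeneration from progenitors. The same exposure two days later leaves virtually no acinar tissue.

**Solution:** Take a fresh clutch, add 5 µM AP20187 at day 7 and remove it at day 9. Allow two to four days for clearance, then divide reporter volume by that of age-matched controls. Use that value as your baseline for recovery.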